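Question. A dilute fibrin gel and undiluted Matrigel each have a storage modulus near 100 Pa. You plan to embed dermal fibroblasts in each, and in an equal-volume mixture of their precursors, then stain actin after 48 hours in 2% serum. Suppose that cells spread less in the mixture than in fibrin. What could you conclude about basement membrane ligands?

Model answer. The mixture contains two network formers, each at half its original concentration. Network stiffness generally falls faster than concentration, so two half-strength networks can add up to less than either original. If fibrin and Matrigel behave this way, cells rounding on a softer matrix would be mistaken for cells responding to laminin.

Dilute collagen mixed with equally stiff Matrigel does soften. On limited evidence, its modulus holds at about 25% Matrigel but falls below both pure gels at 50–75%, probably because dilution and lost fibril connections outweigh reinforcement. For fibrin this is only a suspicion. To settle it, polymerise all three gels on a rheometer at 37 °C, in triplicate with one Matrigel lot, and compare them at 1 Hz and 1% strain. If the mixture is softer, the reduced spreading cannot be assigned to ligands.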